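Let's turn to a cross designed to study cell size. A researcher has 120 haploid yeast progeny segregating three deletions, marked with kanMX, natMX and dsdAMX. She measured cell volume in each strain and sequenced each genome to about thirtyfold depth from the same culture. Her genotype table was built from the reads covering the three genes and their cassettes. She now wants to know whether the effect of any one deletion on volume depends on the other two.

Whenever you see dsdAMX in a cross, ask how its presence was decided. If someone judged growth on D-serine, the calls may contain many more mistakes than the antibiotic calls do. Well-behaved parents and a one-to-one ratio won't rule that out, and the mistakes can weaken real interactions or produce false ones. In that situation you would confirm the locus molecularly in every segregant.

Now, where did her table come from? It came from sequence reads, for every strain, from the very cultures she measured. Whether a cell grows on D-serine never entered into it. She already has direct evidence of which allele is present, and another 120 PCRs would tell her the same thing. She can use the table as it stands.

So we do the ordinary analysis. First, apply the quality checks you would give any sequence-based calls. A deletion should show only background coverage across the removed region, together with reads supporting its cassette. An intact allele should show the reverse. Leave a call missing if the reads don't settle it.

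Second, count the strains in each of the eight genotype classes. With unlinked genes and equal viability, you expect about fifteen apiece, and a sparse class will make some estimates less precise.

Third, choose your scale. If you expect each deletion to change volume by a fixed proportion, take logarithms.

Fourth, code each locus as minus one or plus one, and regress log volume on the three loci, their three pairwise products and the three-way product. Add measurement day if she worked in batches.

Finally, inspect the residuals and report the coefficients with confidence intervals. A product term clearly different from zero tells her that one deletion's effect depends on what else is deleted, which is the question she came with.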